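Detect plenty of fusion protein on refrigerated respiratory syncytial virus, and you might declare the antigen intact. You would be wrong. Within days, most of it refolds irreversibly, while an antibody recognising both shapes goes on binding.

Or collect single ribosomes from certain bacteria, dialyse them, and assume they are still single. The microscope can reveal many pairs, probably because a pairing factor recruits partners after separation. Both labels describe what was collected, which may differ from what gets measured.

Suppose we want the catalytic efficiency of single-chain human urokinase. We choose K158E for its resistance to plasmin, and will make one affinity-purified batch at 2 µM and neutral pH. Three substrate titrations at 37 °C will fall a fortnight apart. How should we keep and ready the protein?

Our label, "single-chain", must also survive a wait during which another form can accumulate. Our counterpart of refolded antigen or paired ribosomes is two-chain enzyme, which would inflate the efficiency.

No analogy could tell you this, but K158E still gets cleaved after residue 158 at 4 °C, apparently by urokinase itself. Virus can be fixed with formaldehyde, whereas we need a restraint that comes off again. So store the fresh batch with 10 mM benzamidine. Immediately before each titration, strip the inhibitor from one aliquot by size exclusion, then measure without delay. Verify the protection by comparing each session's rates with those of fresh protein.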